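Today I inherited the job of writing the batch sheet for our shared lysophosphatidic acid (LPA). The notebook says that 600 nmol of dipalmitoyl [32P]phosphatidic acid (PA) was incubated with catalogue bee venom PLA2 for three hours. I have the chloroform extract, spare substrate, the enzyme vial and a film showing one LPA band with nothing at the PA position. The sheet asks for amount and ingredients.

The usual entry would equate PA consumed with LPA made, but film only shows molecules that kept their phosphorus. If this vial carries phosphatase activity, some LPA became invisible monopalmitin, and its label went out with the aqueous waste. The support for that possibility is only qualitative, so I should test it before assuming any loss.

I'll repeat the digest in miniature, with and without enzyme, counting the input and both layers. After removing aqueous LPA into butanol, I'll subtract control phosphate counts from digest phosphate counts and divide by input. That gives the fraction dephosphorylated.

The batch itself needs a primuline-stained plate, developed in 60:40:1 hexane/diethyl ether/acetic acid with monoglyceride, diglyceride and fatty acid markers. If monopalmitin shows up, I'll isolate the LPA by preparative TLC and stain again.

Under amount, I'll enter recovered LPA counts divided by the PA's specific activity, corrected to today. Losing some LPA doesn't alter the specific activity of the rest. Under ingredients, I'll pencil in crude LPA, palmitic acid and possibly monopalmitin.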